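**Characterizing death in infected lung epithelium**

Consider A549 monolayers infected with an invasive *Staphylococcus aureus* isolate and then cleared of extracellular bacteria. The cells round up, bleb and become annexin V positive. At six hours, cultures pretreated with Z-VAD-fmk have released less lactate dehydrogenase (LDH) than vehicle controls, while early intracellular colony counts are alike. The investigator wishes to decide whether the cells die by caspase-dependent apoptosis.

These observations cannot decide the question, because Z-VAD-fmk also inhibits staphopain A, a bacterial cysteine protease that promotes death with this same appearance. Most early lysis can depend on it, so even partial inhibition could matter. Colony counts miss this because invasion and early replication do not require the enzyme. E-64d is similarly ambiguous.

1. Titrate Z-VAD-fmk against purified staphopain A using a fluorogenic substrate, spanning the working concentration. Include vehicle, no-enzyme and E-64 controls.
2. Infect with wild-type, protease-deficient and complemented strains, each with drug and vehicle. Subtract matched uninfected values and calculate protection as 1 − (drug LDH / vehicle LDH).
3. Keep sampling until the mutant, which kills later, causes measurable lysis. Persisting protection implies another target. Lost protection fits either direct inhibition or caspases downstream of the protease.
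4. Knock out caspases, and image whether their activation precedes rupture.

These controls rest on reasoning, and how much protection staphopain inhibition explains inside cells is unknown. Until they are done, report the reduction and its timing, name both possible targets, and leave caspase dependence open.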